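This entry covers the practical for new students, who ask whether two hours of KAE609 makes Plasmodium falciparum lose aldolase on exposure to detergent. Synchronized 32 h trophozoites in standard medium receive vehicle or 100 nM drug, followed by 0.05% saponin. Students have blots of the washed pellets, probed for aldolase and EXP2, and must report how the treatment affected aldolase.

Cytosolic proteins escape treated parasites with differing ease. Assigning another enzyme's residual band to an organelle therefore calls for 1 µM, even after aldolase clears. Here aldolase is itself the subject, so proceed normally.

1. Keep the 100 nM samples, because no other protein's release is being inferred.
2. Divide aldolase by EXP2 in each lane to correct for recovery.
3. Divide the treated ratio by the vehicle ratio. Values near zero show drug-dependent release.
4. If aldolase persists, examine parasite age and the saponin lot, since either can prevent leakage.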